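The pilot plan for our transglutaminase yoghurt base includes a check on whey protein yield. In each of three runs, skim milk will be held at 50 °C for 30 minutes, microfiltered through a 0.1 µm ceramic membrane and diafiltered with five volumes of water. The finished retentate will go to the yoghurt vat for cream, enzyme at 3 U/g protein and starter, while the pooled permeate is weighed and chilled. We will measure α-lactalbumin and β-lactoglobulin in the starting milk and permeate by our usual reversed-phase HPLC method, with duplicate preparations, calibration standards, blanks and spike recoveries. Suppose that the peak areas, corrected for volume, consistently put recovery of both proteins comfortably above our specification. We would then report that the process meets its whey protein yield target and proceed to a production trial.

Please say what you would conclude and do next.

The transglutaminase catches the eye, since cross-linked whey proteins could disappear from their usual HPLC peaks. But it enters the retentate after separation, so neither the starting milk nor the permeate ever meets it. Heat is similarly unconvincing as a problem. At 50 °C the milk is some 15 to 20 degrees below the range where these proteins begin to aggregate appreciably, and any such loss would lower the recovery.

Dilution deserves a quick calculation. Skim milk contains roughly 3 g/L of β-lactoglobulin and 1 g/L of α-lactalbumin. Even if the five volumes of water are reckoned against the original milk, the pool should contain around 0.5 and 0.15 g/L, both comfortably measurable. Converting weight to volume involves density differences of only about 3%, too little to overturn a comfortable pass.

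A falsely high result would need something else under the peaks. Some β-casein can cross the membrane, but this is mainly a feature of cold filtration, and at 50 °C nearly all of it stays in the micelles. Inflating β-lactoglobulin recovery by ten points would take about 0.3 g of co-eluting material per litre of milk, with a separate interference needed for α-lactalbumin. That seems unlikely with an established separation. Fouling could reduce transmission over longer runs, but that is a question for production scale.

I would accept the three runs as showing that the pilot process meets its whey protein yield target. Report that result and proceed to the production trial as planned.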